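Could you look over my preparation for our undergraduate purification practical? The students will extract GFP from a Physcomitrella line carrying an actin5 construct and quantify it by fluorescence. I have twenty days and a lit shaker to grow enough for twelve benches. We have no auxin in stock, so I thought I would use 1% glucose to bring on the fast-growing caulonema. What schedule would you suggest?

Sugar and auxin both induce caulonema, but in lit actin5 cultures auxin can boost recombinant protein, while 1% glucose can remove most of it over your timescale and add little tissue. Use sugar-free Knop medium and order some 1-naphthaleneacetic acid. Give three flasks 10 µM early on, and leave three untreated. Sample through day 20, multiply GFP per gram by total fresh weight, and freeze tissue from the better condition at its peak. The evidence covers only one protein, so let those readings confirm the choice for GFP.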